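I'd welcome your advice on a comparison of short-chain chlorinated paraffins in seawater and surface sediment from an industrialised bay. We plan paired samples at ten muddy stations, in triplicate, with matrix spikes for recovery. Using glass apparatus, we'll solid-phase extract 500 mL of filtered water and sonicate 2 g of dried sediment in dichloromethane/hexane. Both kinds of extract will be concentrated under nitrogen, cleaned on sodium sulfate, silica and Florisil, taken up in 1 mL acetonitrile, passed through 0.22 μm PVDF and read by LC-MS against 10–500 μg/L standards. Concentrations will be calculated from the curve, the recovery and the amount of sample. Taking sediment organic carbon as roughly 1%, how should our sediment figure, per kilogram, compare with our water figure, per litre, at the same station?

The usual sediment-water calculation was developed for neutral, hydrophobic compounds in fine sediment, where organic carbon dominates sorption. Short-chain chlorinated paraffins in mud with 1% organic carbon fit those conditions. Their organic-carbon partition coefficients are roughly 100,000 to a few hundred thousand L/kg, varying with chain length and chlorination. Multiplying by 0.01 gives roughly 1,000 to 3,000 L/kg.

That calculation assumes the water figure represents freely dissolved material near equilibrium with the bed. Filtered seawater still contains colloids, and a bay receives fresh discharges and tidal flushing. At a few milligrams per litre of dissolved organic carbon, colloids should alter the result by roughly twofold at most. Disequilibrium could shift individual stations severalfold or more, but is very unlikely to erase three orders of magnitude.

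Trace analysis also assumes that the analyte comes from the sample, whereas these compounds occur in plastics, dust and reagents. As an illustration, water at 50 ng/L supplies 25 ng to the vial, while sediment at 50 μg/kg supplies 100 ng. A 10 ng blank in each would lower the ratio from 1,000 to about 790. Even an overwhelming, equal blank would give 250, simply from the sample sizes, so a large ratio alone does not prove clean work. Glass apparatus and an industrial site favour a real signal, but procedural blanks should accompany both methods because spikes do not measure contamination.

The sediment figure per kilogram should therefore be roughly a thousand times the water figure per litre, in the same mass units, with several hundred to ten thousand being plausible. Tens of ng/L in water would accompany tens to hundreds of μg/kg in dry sediment. Before recovery correction, the standards cover 20–1,000 ng/L and 5–250 μg/kg, so the two extracts may read fairly similarly on the instrument, and richer sediments may need dilution.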